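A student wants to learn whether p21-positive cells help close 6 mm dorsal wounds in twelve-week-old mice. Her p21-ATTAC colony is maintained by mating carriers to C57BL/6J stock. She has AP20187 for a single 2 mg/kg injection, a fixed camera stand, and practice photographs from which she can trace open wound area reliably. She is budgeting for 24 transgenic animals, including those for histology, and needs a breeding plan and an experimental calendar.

The design follows from how an injection becomes a difference in area. As a rough model, let the delay be D ≈ k × C(t), where k is the fraction of target cells killed and C(t) is the contribution they have yet to make at dosing time t. If either factor is small, the curves overlap even when the cells matter.

1. Raise k. AP20187 activates a caspase encoded by the transgene, and one copy probably supplies too little at this dose. Every carrier from a wild-type cross has one copy, so she needs to breed homozygotes for both drug and vehicle groups.

2. Identify them. Presence-or-absence PCR scores both genotypes alike. With genomic qPCR, take ΔCt = Ct(transgene) − Ct(reference), then subtract a known heterozygote's ΔCt to obtain ΔΔCt. Doubling the template saves one cycle, so 2^(−ΔΔCt) is about two in homozygotes.

3. Count the pups. Heterozygous pairs require about 24 ÷ 0.25 = 96, homozygote-by-heterozygote pairs about 48, and homozygous pairs 24.

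4. Keep C(t) large. Skin holds p21 mRNA ready, so protein appears within 1.5–3 hours of injury. By day 3 the cells are plentiful, but their contribution seems largely complete. She should inject shortly before wounding and include drug-treated wild types.

5. Measure D early. Photograph daily, divide each area by its day 0 value, and make days 1–3 the primary comparison. Measure epidermal tongues in early sections too.

6. Verify k. At 24 hours, stain for p21 protein and estimate k = 1 − (treated cell density ÷ vehicle cell density). Do this separately for dermis and epidermis, since surviving keratinocytes can mask dermal loss. Credit only depleted populations.

7. Confirm independently, using UC2288 at 10 mg/kg on days 0–2 versus days 3–5 in additional mice.

Support for the dosage explanation is limited, and findings differ among laboratories, so her measured k must decide whether a null is interpretable.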